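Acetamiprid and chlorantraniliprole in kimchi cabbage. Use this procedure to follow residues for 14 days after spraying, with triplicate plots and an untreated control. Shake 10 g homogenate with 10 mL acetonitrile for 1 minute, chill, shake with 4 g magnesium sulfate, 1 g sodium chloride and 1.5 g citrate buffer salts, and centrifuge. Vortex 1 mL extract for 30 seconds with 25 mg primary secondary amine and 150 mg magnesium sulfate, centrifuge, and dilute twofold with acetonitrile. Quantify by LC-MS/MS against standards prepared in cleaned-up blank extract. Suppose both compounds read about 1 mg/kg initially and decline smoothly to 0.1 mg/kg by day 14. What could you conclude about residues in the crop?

Follow either molecule out of the cabbage. It first meets acetonitrile, which dissolves it readily and largely stops the plant enzymes. Magnesium sulfate then releases heat as it hydrates, but you have chilled the tube, and both compounds tolerate brief warming. Citrate holds the pH near 5 to 5.5, where both are stable and essentially neutral, so they move into the acetonitrile layer.

The least comfortable moment is with the primary secondary amine, which traps acids and raises the extract's pH. Chlorantraniliprole can degrade in alkali, and your standards, added after cleanup, would not reveal that loss. However, contact lasts only 30 seconds plus the spin, in a largely dried solvent, and neither molecule is acidic enough to bind strongly. Losses should be small, and a constant fractional loss would leave the decline rate unchanged.

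At the ion source, each molecule competes with cabbage components, but so does its standard in similarly diluted blank extract. Your lowest residue gives about 0.05 mg/L in the vial, comfortably measurable by LC-MS/MS. Neither step could plausibly manufacture a smooth tenfold fall.

With clean controls and ordinary spike recoveries, you can conclude that both parent compounds really declined in the crop by about 90%, from 1 to 0.1 mg/kg in 14 days. If the decline is first order, that is a half-life of about 4.2 days. This is field dissipation, combining breakdown, weathering and growth dilution, and you can compare the day 14 values with each compound's residue limit.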